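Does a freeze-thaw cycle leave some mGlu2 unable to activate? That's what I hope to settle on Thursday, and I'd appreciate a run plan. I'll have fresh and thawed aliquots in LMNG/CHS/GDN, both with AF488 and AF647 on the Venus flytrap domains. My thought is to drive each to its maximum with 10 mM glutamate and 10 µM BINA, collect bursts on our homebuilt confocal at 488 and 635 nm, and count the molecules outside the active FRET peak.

A hasty count could mistake bursts contaminated by background for receptors that fail to activate. Adding BINA raises the fluorescent background of solubilized mGlu2 samples at 488 nm. I'm relying on practical experience here, not a quantified side-by-side test, but the change to make is clear: use 1 µM. You will get distinct bursts, and with saturating glutamate the flytraps still reorient fully. Your 10 µM belongs with Cy3B or AF546 excited at 535 nm.

Block the wells for an hour or more with 1 mg/ml BSA. Bring each aliquot to 30 to 100 pM in pH 7.4 Tris-buffered salts with 0.005% LMNG, 0.0005% CHS and 0.005% GDN. Set the 488 nm line to 25 µW and the 635 nm line to 12 µW initially. Accept bursts of 40 photons or more, with interphoton times up to 0.16 ms and stoichiometry between 0.3 and 0.7.

On Thursday, compare the fresh and thawed fractions with 10 mM glutamate and 1 µM BINA in both wells.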